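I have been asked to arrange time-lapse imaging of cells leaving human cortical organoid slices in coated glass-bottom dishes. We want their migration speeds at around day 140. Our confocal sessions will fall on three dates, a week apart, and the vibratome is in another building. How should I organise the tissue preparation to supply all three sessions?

My first thought is to make one trip, cut everything, and draw on a stock of floating slices. Cutting soon would also limit necrosis. But these slices have to stick before anything can crawl out of them, and slices that have floated for days or weeks fail to attach to coated glass, whereas fresh ones take hold. That experience comes from microfluidic chips. My dishes ask the tissue to grip the same kind of surface, so I will plan on the same problem. Nobody knows the cause, and I don't need it to set dates.

That means three trips. I will reserve whole organoids for each session and coat the dishes beforehand. On each plating day I will cut at 200–250 µm, give the slices 1–3 hours in the incubator, and plate. That routine works, although it has not been formally compared with delayed plating. I will check attachment after the day-two medium change and outgrowth on day four.

The price is some dead tissue in the middle. I can afford it, because in cortical organoids the centre usually drops out during cutting or within days, and the surviving ring sticks and sprouts. Rings go into dishes too.

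Could I get away with cutting the evening before? Slices floated overnight can attach to coated porous membranes after an hour of settling in a small droplet, but I cannot assume that for glass.

If access forces a wait, I will pilot it with several organoids from one batch, half sliced early and floated for that wait, half sliced on the day. I will plate about ten slices of each identically and make the same two checks. Good attachment and sprouting in both would clear the wait, and clearly poorer floated slices would rule it out. Failure in both would send me to check coating, handling and tissue health before repeating.

For now, I am reserving the vibratome for all three plating days.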